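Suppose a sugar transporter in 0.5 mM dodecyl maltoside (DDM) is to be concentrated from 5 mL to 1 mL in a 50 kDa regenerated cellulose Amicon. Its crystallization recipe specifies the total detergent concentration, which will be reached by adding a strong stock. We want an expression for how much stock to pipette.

Cutoff and micelle mass cannot tell us how much DDM remains. Protein-free buffer roughly triples in DDM here, yet stays unchanged in a 50 kDa polyethersulfone Vivaspin.

Let buffer at concentration c₀ shrink from volume nV to V. The remaining liquid originally held c₀V of detergent, and the departing liquid held c₀(n − 1)V. If a fraction cf of the latter stays behind, the final concentration is

c = c₀[1 + cf(n − 1)].

Rearranging gives cf = (c − c₀) / [(n − 1)c₀]. Tripling at n = 5 means cf = 0.5, so either free passage or complete retention would be a bad guess.

Obtain your own cf by spinning buffer at the planned concentration, fold and temperature, then assaying feed and retentate by quantitative proton NMR.

We now assume that protein leaves cf unchanged and simply adds its bound detergent B, giving the amount A = cV + B. Protein or lipid may alter retention, so confirm this once on the real sample.

Adding volume v of stock S to reach target T requires A + Sv = T(V + v). With A confirmed, pipette v = (TV − A) / (S − T).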